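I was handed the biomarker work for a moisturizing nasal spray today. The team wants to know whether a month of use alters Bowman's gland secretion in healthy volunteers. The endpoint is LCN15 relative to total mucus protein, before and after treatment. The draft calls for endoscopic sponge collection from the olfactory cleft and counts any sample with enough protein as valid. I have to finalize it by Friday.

What would convince me that a sample represents olfactory mucosa? Protein yield would not, since respiratory mucus and leaked plasma both supply protein. Nor would the camera, because the olfactory patches sit deep among other lining. If the spray changed respiratory secretion, I might mistake that for an effect on Bowman's glands.

I'll specify head-down lavage, which should be some ten times richer in LCN15 for a given amount of protein. The fluid will be dilute, but taking the ratio handles that.

At both visits, volunteers will kneel face down and rest their foreheads on the floor. I'll put 1 mL of saline at 37°C into one nostril, time one minute, and have them stand while I catch what runs out. Tubes will go directly into liquid nitrogen and then the −80°C freezer.

My validity rule will be enrichment, meaning lavage LCN15/protein divided by the same ratio from a respiratory sponge left in for ten minutes. A poor baseline value will send me to check positioning first. The method rests on little evidence, so I'll verify enrichment before dosing starts.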